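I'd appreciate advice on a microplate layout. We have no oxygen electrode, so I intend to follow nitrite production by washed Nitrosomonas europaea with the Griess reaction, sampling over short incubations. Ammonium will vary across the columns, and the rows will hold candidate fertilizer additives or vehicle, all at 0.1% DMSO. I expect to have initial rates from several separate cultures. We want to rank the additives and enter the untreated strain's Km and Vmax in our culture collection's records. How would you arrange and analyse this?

Add rows containing no DMSO, because vehicle-treated cells may not represent the untreated strain. In short respiration assays, your dose cuts this organism's apparent Km and Vmax by around a third. That result varies from lab to lab, and you are reading nitrite, so test it on your own plates.

Feed the vehicle and solvent-free rows from the same culture, with identical pH and temperature, and extend the ammonium series until both reach a plateau. Low concentrations alone would reveal little, because the two parameters fall together and leave those rates nearly unchanged. A good fit won't warn you either.

Decide now how much error the records can accept. Fit a Michaelis–Menten curve for each culture and condition, then calculate a confidence interval for the paired change in Km and another for Vmax. Add cultures if the intervals are too wide to judge.

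Rank the additives against the vehicle rows, which share their solvent. Enter the solvent-free constants in the records, and accept vehicle values for that purpose only if both intervals fit inside your limits.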